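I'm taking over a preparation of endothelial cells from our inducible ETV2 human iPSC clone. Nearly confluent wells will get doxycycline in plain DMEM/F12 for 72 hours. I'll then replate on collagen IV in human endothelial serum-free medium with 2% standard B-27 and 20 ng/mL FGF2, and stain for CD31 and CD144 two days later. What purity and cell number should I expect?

I pause at the supplement, since a mixture added to support cells can also interfere with a change of fate. B-27 contains insulin, and insulin given during ETV2-only induction lowers purity. The mechanism is uncertain, but that problem requires exposure while the cells are being converted.

My cells meet B-27 only after their 72 hours are complete. Induction itself takes place at high density in insulin-free medium, which gives over 95% double-positive cells, though without net growth. What follows is the established expansion recipe, B-27 included.

I'll therefore follow the plan as written, keeping the full 2% B-27 and 20 ng/mL FGF2. After the two days on collagen IV, I expect about 99% purity and roughly four cells for each stem cell originally seeded.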